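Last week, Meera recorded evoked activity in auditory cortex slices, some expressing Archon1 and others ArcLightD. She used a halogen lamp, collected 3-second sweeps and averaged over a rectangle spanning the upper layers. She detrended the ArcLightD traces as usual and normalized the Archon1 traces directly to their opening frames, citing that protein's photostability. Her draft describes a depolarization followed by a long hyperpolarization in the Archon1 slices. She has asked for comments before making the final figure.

Most people would do as Meera did and correct only the indicator known for bleaching. However, Archon1's stability was established in individual cells under intense red lasers. Across a lamp-lit patch of tissue, it may give the dimmer recording and the steeper decline. A loss of several percent over her sweep is plausible, enough to outweigh the response and imitate a hyperpolarization.

She should return to the rig and collect sweeps with the stimulator off in every field, keeping the light and timing unchanged. From the raw traces, she should report 100 × (F_start − F_end) / F_start, together with starting brightness and counts lost. For both proteins, she should then calculate (stimulated − unstimulated) / resting fluorescence.

Next, she should process a separate stimulator-off sweep the same way. The hyperpolarization deserves mention only if it exceeds the deflection left in that control.

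Support for the expected ranking is slim, and its cause is unsettled. Unlabeled slices viewed through both filter sets would show how much fading comes from the tissue itself.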